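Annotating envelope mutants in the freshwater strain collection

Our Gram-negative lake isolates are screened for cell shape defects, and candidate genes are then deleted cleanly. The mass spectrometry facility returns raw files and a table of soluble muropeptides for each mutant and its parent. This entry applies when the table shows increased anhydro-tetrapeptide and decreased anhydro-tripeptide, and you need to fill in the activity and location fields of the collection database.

1. Enter "affects the tetrapeptide-to-tripeptide balance of turnover products" and leave both fields open. The peaks resemble the substrate and product of a cytoplasmic L,D-carboxypeptidase, but they also reflect the wall that shed them. Losing a periplasmic L,D-transpeptidase can move them the same way, and boiled extracts mix both compartments. Steps 2 to 4 do most to separate these explanations.

2. Extract UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide from the raw files. Without the carboxypeptidase, Mpl ligates untrimmed peptide, so the tetrapeptide precursor becomes abundant and the pentapeptide precursor declines. A transpeptidase mutant should show no such buildup.

3. Digest sacculi with muramidase, and label live cells with a fluorescent D-amino acid. Transpeptidase loss depletes 3-3 links, tripeptide stems and glycine-exchanged stems, and dims the side wall. Carboxypeptidase loss should preserve labeling and may raise 3-3 links while lowering total cross-linking. Calculate that total from molar percentages as dimers + 2 × trimers + 3 × tetramers.

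4. Remove ampG from mutant and parent, then analyze pellets and spent medium. With import blocked, a cytoplasmic enzyme cannot reach the anhydromuropeptides, so its deletion should no longer affect them. UDP-tetrapeptide should drop below UDP-pentapeptide, though some may remain. A lasting anhydromuropeptide difference suggests action before import.

5. Run a signal-peptide prediction and image a fluorescent fusion. Verify that the fusion is intact and functional, because a cleaved tag can report the wrong location.

6. Assay purified protein beside a known carboxypeptidase to test the chemistry directly. An L,D-carboxypeptidase should shorten disaccharide-tetrapeptide to tripeptide and spare pentapeptide.

7. Complete the fields only when the evidence agrees. These patterns come from limited work in one species and provide no cutoffs. Check each isolate's genome for additional transpeptidases and periplasmic carboxypeptidases, which can alter them, and remember that its Mpl may reject tetrapeptides.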